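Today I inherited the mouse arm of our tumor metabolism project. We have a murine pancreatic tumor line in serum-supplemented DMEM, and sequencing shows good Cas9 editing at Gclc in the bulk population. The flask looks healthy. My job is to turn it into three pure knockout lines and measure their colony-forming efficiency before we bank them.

That healthy flask may owe a lot to unedited cells supporting the knockouts. Once isolated, they will need help, so every cloning well and later passage gets 3 mM reduced glutathione, freshly dissolved in water, together with 100 µM β-mercaptoethanol. I mustn't drop the second ingredient after a good four-day growth curve, because glutathione by itself can sustain short growth while yielding hardly any colonies. Slow clones are worth keeping and genotyping.

Why not simply block ferroptosis? Pancreatic cancer cells lacking this enzyme mostly undergo apoptosis, which that would leave untouched. Glutathione ethyl ester is no safe shortcut either, as it may not restore the intracellular pool.

The evidence is narrow and laboratories disagree, so our mouse line needs its own test. I'll remove the supplements for 96 hours and read viability and BODIPY C11 oxidation, comparing nothing added, both supplements, 20 µM Q-VD-OPh and 10 µM vitamin E, with a ferroptosis-positive control. Rising lipid peroxides together with vitamin E rescue would tell me to add ferroptosis protection.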